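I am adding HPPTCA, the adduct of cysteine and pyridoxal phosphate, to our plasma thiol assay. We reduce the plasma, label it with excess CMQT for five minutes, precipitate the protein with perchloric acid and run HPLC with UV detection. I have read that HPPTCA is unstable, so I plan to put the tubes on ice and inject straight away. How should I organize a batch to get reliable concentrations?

Best answer: Leave the acidified samples and calibrators at room temperature for five hours before injecting. Free thiols label within minutes, but HPPTCA reacts with leftover CMQT slowly, after acidification, probably because acid opens its ring. Injecting straight away would miss most of it, even though cysteine would look normal. Do not chill, neutralize or remove excess reagent during the wait. Once formed, the derivative lasts at least 48 hours. These timings come from one laboratory, so inject one preparation hourly and again the next day, then run your batches on the plateau.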